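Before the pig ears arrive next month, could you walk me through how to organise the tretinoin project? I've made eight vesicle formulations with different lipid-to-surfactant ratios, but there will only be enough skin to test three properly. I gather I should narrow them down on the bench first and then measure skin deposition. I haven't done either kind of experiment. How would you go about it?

I'd eliminate the unstable formulations, run a release test on the rest, and take three contrasting ones onto skin, because release alone predicts deposition poorly. Tretinoin degrades quickly in light, so use amber glass and yellow or dim lighting throughout.

Spend the first week setting up HPLC, typically on a C18 with about 85% acidified methanol or acetonitrile and detection near 350 nm. Then measure size, polydispersity, content and entrapment for all eight, repeating after two weeks refrigerated and at room temperature. Reasonable targets are 100 to 200 nm, PDI below 0.3 and content within 10% of nominal. Check under a microscope for crystals, which can masquerade as entrapped drug.

For release, use Franz diffusion cells in triplicate with dialysis membrane at 32 °C, sampling at 1, 2, 4, 6 and 24 hours and replacing what you remove. Try PBS with 1 to 2% polysorbate 80 as the receptor, confirming it dissolves ten times the highest expected concentration. Adding ethanol is the fallback, though it can alter vesicles and skin.

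A membrane can pass dissolved drug freely yet slow some formulations more than others. So run each candidate, especially the most lipid-rich, on a second membrane too, such as hydrophilic PTFE, and extract the used membranes in ethanol. If the rankings differ, favour the membrane with less retained drug and a shorter delay before drug appears, provided lipid isn't crossing into the receptor. Then choose stable formulations with low, middle and high ratios, or simply the three most stable if release is similar.

Ask for unscalded ears, since scalding ruins the barrier. Remove the outer skin from the cartilage, clip the hair and freeze it flat at minus 20 °C. Check each mounted piece by electrical resistance or water loss. Aim for six cells per formulation, spread across at least three pigs, reserving skin for blanks and a commercial gel at matching strength. Apply about 10 µL/cm² and leave unoccluded in the dark for 24 hours.

Finally, wash the surface, take 15 to 20 tape strips for the stratum corneum, and mince the remaining skin. Extract both in methanol and assay them alongside the wash and receptor, aiming for 90 to 110% total recovery. Practise first on a butcher's ear spiked with a known dose, so your extraction works before the good skin arrives.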